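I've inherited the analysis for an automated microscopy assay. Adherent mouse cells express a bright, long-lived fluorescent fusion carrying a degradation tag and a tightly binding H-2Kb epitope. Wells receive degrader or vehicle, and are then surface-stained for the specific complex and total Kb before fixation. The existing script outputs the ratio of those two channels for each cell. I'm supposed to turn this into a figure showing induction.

That ratio assumes Kb is a fixed reference. Is it? If empty class I molecules are waiting for peptide, destroying hours of accumulated fusion could send more Kb to the surface. Both channels would brighten, and my apparent induction would shrink by Kb's fold increase.

So I'll segment with an independent stain, hold exposures constant and extract each channel separately. I'll subtract the complex signal of stained parental cells, then compute 100 × (1 − vehicle/degrader) as the degrader-dependent percentage. Kb gets its own panel.

For specificity, I need H-2Db staining, plus parental and untagged-fusion wells with and without drug. Kb alone rising, only where the fusion disappears, would support added peptide supply. Brighter parental cells would mean an antigen-independent effect. If both allotypes rise only in expressing cells, I'll consider other epitopes or effects of losing the protein.

I'll also request plates from 30 minutes to a day, including two hours, when presentation may peak. The rise in total is documented in only one macrophage line, so ours could stay flat.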